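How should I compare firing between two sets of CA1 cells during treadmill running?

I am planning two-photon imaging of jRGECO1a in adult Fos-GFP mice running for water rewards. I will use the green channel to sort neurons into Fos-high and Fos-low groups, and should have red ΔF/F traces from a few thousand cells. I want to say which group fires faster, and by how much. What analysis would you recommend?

Most people would deconvolve every trace with the same settings, which assumes that a spike gives the same signal in both groups. In room-temperature slices from young reporter mice, with Cal-590 dextran, Fos-high cells give smaller peak ΔF/F for equal spike counts after induction. One scale therefore risks undercounting their spikes, however many cells you image. Their decay times are similar, so matching kinetics won't reassure you. Whether this carries over to living adults with jRGECO1a is unsettled, so check it in your preparation.

1. In several mice, patch and image neighbouring cells from both groups, matching your experiment's preparation, temperature, indicator, optics and time after induction.
2. Use 4-ms current pulses to trigger 1, 3, 5, 7 and 9 spikes at 50 Hz.
3. Compare peak and integrated ΔF/F per recorded spike, along with the fraction of spikes your pipeline recovers at experimental noise levels. This can reveal a bias but won't identify its cause.
4. If the groups agree within narrow confidence intervals, keep shared settings for those conditions and that timing only.
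5. If they differ, calculate g as Fos-high integrated signal per spike divided by the Fos-low value. Divide your experiment's high-to-low ratio of integrated ΔF/F per second by g to estimate the firing ratio.
6. Propagate uncertainty across animals, and give a range if g changes with spike count.

Is the correction sure to work? No. It is the first thing to try, but it isn't validated. It needs roughly linear responses and the same g during running, which may fail if you image before Fos is induced.

Electrical spike recordings would also answer your question directly. If neither route is practical, report transient rate, amplitude, duration and integral as fluorescence measurements, and make no firing claim even if the groups look identical.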